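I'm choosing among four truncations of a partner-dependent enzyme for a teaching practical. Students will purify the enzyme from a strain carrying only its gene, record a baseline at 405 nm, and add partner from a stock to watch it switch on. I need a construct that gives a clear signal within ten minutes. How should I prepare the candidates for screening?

Testing fragments of an assembly raises a familiar concern, because parts deprived of their neighbours can seem less capable than they are. A shortened enzyme made alone may bind its partner unproductively, even though the full-length version recovers. Co-expression can reveal its activity, probably by protecting it as it folds, and you would need that before calling any deleted region essential.

Your students, though, will make the enzyme alone. A construct that works only after co-expression is as useless to them as one that cannot catalyse at all, so distinguishing the two wouldn't change your choice.

Purify each candidate separately by the class protocol, add the stock partner, and pick the one with the clearest rise over baseline in ten minutes.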